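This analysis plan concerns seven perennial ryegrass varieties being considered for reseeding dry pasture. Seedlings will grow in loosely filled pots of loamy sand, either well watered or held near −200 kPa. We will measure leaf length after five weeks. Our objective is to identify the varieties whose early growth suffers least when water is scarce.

We will first compare each variety's dry-to-wet leaf length ratio with its loaded-to-control ratio in wet, nutrient-fed sand, loaded to about 0.75 MPa against 0.2 MPa for controls. Drying can harden loose loamy sand to around 1 MPa, enough to stunt wheat regardless of water, so the pots alone may rank sensitivity to root impedance. Matching ratios and rankings will support that explanation. Because the evidence comes from wheat and is indirect, we will also check penetrometer resistance and root thickening. Unresolved differences will be reported as sensitivity to moderate soil drying.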